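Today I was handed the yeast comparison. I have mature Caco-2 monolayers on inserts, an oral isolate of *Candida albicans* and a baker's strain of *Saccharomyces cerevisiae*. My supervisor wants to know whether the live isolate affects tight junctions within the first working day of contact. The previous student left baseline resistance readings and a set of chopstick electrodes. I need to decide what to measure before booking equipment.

The natural first move would be to follow transepithelial electrical resistance (TEER) and call any increase tightening. That could give me the opposite of the truth. Harmless and pathogenic yeast both tend to raise TEER for some six hours, even when junction proteins are being lost. Settling, multiplying yeast may add their own resistance, although that is unproven and metabolism could contribute. No established correction exists, so my answer has to rest on dye flux.

1. I will use the electrodes to confirm that the monolayers are sound before dosing.
2. I will give each species at 0.1 and 10 yeast per cell, alongside medium controls. If TEER rises with dose for both, that points to a nonspecific response.
3. Lucifer Yellow goes into every apical chamber at 1 mg/mL at dosing. I will read basal fluorescence, F, then and hourly for at least seven hours, exciting at 425 nm and detecting at 540 nm.
4. Healthy layers pass some dye too, so I need 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Anything reliably over 100 is leakage, and anything reliably under it supports tightening. Because dye collects slowly, an early lack of difference settles nothing. A pilot will set my endpoint.
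5. I will assay cell death over the same period, since I can blame junctions only if the cells remain intact.
6. I will blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours, and stain ZO-1 for gaps, broadening or zigzag borders.
7. To test secreted products, I can use TEER with sterile-filtered supernatant, reading immediately and about 90 minutes later against pH-matched medium.

Should flux and proteins agree against TEER, I will believe them. My conclusion will apply to Caco-2 without mucus or flow. The plate reader is the thing to book first.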